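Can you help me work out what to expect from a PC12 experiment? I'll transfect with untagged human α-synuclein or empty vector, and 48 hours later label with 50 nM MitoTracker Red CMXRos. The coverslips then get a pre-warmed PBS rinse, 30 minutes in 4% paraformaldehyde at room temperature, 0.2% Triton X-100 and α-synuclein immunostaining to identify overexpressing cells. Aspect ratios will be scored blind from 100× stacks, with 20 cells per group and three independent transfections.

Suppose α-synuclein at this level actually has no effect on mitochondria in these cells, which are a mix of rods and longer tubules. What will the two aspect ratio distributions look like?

The main thing to weigh is how quickly the mitochondria are immobilised compared with how quickly they can change shape. Formaldehyde enters a monolayer within seconds but crosslinks over minutes, so some beading or shortening is possible. To spoil your comparison, it would have to affect the groups differently or turn nearly all tubules into dots. A brief warm rinse followed by 4% paraformaldehyde usually preserves rods and tubules, and with α-synuclein having no effect, any modest shortening should be shared. Your dye is also retained through fixation and Triton, and 50 nM is a mild dose.

Resolution is the other limit. Mitochondria are roughly 0.3 to 0.5 µm wide, against about 0.25 µm lateral resolution, so blur widens them and compresses aspect ratios. Even so, a 1 µm rod and a 4 µm tubule remain easy to distinguish, at roughly 2 and 8, and the compression applies equally to both groups.

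You also select overexpressing cells in one group, whereas the empty-vector cells will include untransfected ones. That would matter if plasmid uptake itself appreciably changed morphology, but both groups received the transfection treatment and have had 48 hours to recover, so I would expect little difference.

You should see two largely overlapping, right-skewed distributions, with many rods at roughly 1.5 to 3 and a tail of tubules beyond 4 or 5. Absolute values may sit somewhat below those in living cells, but the medians and tails should be similar, with no consistent shift across your three transfections.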